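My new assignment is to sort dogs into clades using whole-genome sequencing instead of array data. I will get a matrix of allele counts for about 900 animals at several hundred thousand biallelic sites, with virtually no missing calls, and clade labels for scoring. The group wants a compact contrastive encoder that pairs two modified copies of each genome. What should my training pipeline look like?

I should make the copies mainly by flipping alleles, with masking in a supporting role. My instinct would be just to hide sites, since it feels wrong to falsify good calls. But on dense dog SNP panels, that costs a small encoder about four times the held-out error, and lifting the masking ceiling from 0.5 to 0.99 doesn't remove the penalty. Nobody knows why. Sequencing gives me a different set of sites, so I'll confirm the ranking on my matrix.

First, I'll set test dogs aside. Each time I make a copy of a training dog, I'll draw two new rates, one for flipping and one for masking, uniformly from almost zero to 0.99. That ceiling is biologically absurd but tolerated. For flipping, 0.5 does just as well.

Next, I'll flip sites at the drawn rate. A 0 or 2 goes to 1, and a 1 goes to 0 or 2 on a coin toss. Then I'll mask and one-hot encode the four states, counting missing as one.

The network needs two convolutional layers, three dense layers and then a three-dimensional output scaled to length one.

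For the loss, one copy is the anchor a, its partner is the positive p, and other dogs supply the negatives n. For each triple, I'll subtract (a+p+2n)/4 from all three vectors and divide them by the longest resulting length. I'll minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over negatives. In dogs, ordinary triplet loss gives roughly triple the error.

Finally, I'll train flip-only, mask-only and combined models across seeds, labeling each test dog from its three closest training dogs. With calls this complete, I expect masking to add little or nothing. If flipping leads masking by more than the seeds differ, it stays my main augmentation. If it doesn't, I'll deliver whichever version assigns clades best.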